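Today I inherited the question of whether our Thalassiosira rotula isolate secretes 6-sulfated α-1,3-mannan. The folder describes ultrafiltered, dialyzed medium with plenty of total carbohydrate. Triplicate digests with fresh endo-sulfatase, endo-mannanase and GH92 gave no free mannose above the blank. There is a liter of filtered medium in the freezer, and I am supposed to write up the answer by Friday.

I can only write "inconclusive" so far. Dialysis leaves other polymers with the mannan, and even fresh enzymes can do nothing in that mixture. I will thaw 200 mL and purify it by anion exchange, starting with a 1.35 M NaCl wash and 2.5 M elution, then desalt and digest again. Since the product is mostly mannose-6-sulfate, I also need an exo-acting sulfatase before measuring mannose. "Not detected" must wait until the purified sample is negative and pure mannan spiked into it responds as well as it does in buffer.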